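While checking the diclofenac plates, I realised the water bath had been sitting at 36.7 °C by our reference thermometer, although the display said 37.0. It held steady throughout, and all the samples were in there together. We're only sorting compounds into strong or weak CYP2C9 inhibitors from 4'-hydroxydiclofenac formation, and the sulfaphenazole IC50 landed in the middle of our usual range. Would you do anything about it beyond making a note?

No, a note is enough, and I'd keep the data. A steady 0.3 °C offset is within the ±0.5 °C commonly allowed for these incubations and would change the rate by only a few percent at most. Your inhibitor wells and vehicle controls shared that temperature, so the effect largely cancels when you calculate percent inhibition. The sulfaphenazole IC50 landing in the middle of your range confirms that the assay behaved normally.

You could write: "Bath steady at 36.7 °C by reference thermometer (display 37.0 °C). All samples and controls incubated together. Sulfaphenazole IC50 within historical range. Data accepted."

Go ahead and classify the compounds as planned, and use the same bath setting for the next plates.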